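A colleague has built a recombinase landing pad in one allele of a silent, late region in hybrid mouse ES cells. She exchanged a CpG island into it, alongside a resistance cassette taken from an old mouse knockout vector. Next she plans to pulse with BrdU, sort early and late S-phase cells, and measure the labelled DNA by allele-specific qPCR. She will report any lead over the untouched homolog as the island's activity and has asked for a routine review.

The cassette probably needs rebuilding before she sorts anything. Knockout vectors commonly use mouse Pgk1, and that promoter can pull a late region earlier even when it drives only a short marker. Her comparison would assign the whole shift to the island. A region that has already moved could also conceal real island activity. Reading the result by qPCR changes neither problem.

She should sequence the promoter and, if it is mouse PGK, substitute human PGK, which supports selection and seldom disturbs timing. CAG is likely to make matters worse. The new transcript must be short, end at a polyA signal and face away from long genes, since human PGK can also advance replication when transcription extends a long way.

The promoter ranking has a narrow evidence base, so she also needs the pad carrying the new cassette alone. For each line, she should calculate log2(early/late) per allele, subtract the homolog from the edited allele, and then subtract the parental difference. The control should sit at zero within biological replicate variation. If the island raises nascent transcription, she should remove the cassette before calling its effect independent.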